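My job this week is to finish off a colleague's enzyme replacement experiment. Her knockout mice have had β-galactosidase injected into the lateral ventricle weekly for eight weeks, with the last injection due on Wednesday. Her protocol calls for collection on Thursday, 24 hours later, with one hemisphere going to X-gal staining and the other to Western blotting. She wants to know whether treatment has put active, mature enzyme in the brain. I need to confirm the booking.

Neurons take about two days to stain after a ventricular dose of β-galactosidase, which makes next-day collection misleading when that dose is the only one. These mice, though, have been treated for eight weeks. Earlier doses have had ample time to enter cells and be processed, and the enzyme persists for days. Mature enzyme should therefore be detectable 24 hours after the final injection. I will confirm Thursday, process the hemispheres as written, and read the results against the usual wild-type and untreated controls.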